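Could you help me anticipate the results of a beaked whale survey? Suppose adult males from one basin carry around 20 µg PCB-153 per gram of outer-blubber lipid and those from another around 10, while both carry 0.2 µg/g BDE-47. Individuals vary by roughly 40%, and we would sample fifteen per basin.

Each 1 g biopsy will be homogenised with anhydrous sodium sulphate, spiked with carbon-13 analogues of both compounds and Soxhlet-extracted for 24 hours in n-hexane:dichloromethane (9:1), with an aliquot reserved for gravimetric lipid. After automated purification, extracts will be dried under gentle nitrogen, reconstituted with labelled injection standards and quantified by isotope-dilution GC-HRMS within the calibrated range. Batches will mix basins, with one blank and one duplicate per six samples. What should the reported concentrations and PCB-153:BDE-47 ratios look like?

Let's start with the true ratios: 20 divided by 0.2 gives 100, and 10 divided by 0.2 gives 50. Now we ask whether the method could move them.

Could we leave pollutant in the tissue? The spike cannot fully correct for that, but both compounds reside in the fat, and 24 hours of Soxhlet extraction on dried, dispersed blubber should be essentially exhaustive. We also divide by extracted lipid, so any small shortfall largely cancels.

Could we lose material during purification or drying? Some, yes, but the carbon-13 analogues are lost in the same proportion. With a rough lipid content of 50%, we start with about 100 ng of BDE-47, so even half that leaves ample signal.

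Could residual fat distort the measurement? Purification removes most of it, high resolution rejects most interfering ions, and the co-eluting labels correct changes in response. To erase our contrast, we would need a twofold bias between basins, which is implausible with mixed batches.

So we should report about 20 and 10 µg/g lipid for PCB-153, about 0.2 µg/g lipid for BDE-47 in both basins, and ratios near 100 and 50. With 40% variation and fifteen males, each mean has a standard error near 10%, giving rough 95% intervals of 16 to 24, 8 to 12 and 0.16 to 0.24 µg/g. Individual ratios will scatter, less so if the two pollutants rise together, but the twofold basin difference should be clear.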